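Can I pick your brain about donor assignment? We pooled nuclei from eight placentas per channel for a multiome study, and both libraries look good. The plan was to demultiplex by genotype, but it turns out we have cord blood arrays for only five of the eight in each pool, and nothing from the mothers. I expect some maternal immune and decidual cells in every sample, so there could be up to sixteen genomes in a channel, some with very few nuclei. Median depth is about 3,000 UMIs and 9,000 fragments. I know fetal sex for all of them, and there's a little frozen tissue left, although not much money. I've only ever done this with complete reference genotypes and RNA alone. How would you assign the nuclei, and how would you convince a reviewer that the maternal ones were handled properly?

I'd cluster by genotype, then identify mothers by kinship.

1. Count common SNPs in both libraries with cellsnp-lite, summing per barcode.
2. Run Vireo with your five imputed references, allowing eight to sixteen donors. Keep stable singlets with probability above 0.9.
3. Name the three unknown fetuses by low-pass sequencing or arrays on leftover villi, unless sex resolves them.
4. Pair mothers with fetuses by their near absence of opposite homozygotes at well-covered sites. Leave sparse clusters unassigned.

The main danger is rare maternal nuclei being absorbed into their child's cluster. Show reviewers XIST and Y signal in male pregnancies as an independent error estimate, including after downsampling. Also confirm that trophoblasts come out fetal and decidual stroma maternal, and that your conclusions survive dropping uncertain nuclei, especially macrophages.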